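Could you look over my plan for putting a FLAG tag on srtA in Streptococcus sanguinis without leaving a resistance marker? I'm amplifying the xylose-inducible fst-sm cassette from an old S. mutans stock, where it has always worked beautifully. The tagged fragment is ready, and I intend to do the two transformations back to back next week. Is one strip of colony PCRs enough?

That depends on your repressor allele, so sequence the cassette first. XylR(A7S) and XylR(A7T) look equivalent in S. mutans, but A7S is much weaker in S. sanguinis and essentially useless in S. gordonii. Strain coverage is thin, and even a good cassette can fail completely at a particular site.

Pause between transformations. Put A7T at srtA, alongside yours if it differs, and plate dilutions of several clones with and without 1% xylose. Proceed when xylose cuts counts at least a thousandfold and uninduced growth is normal. If counts barely fall, change the variant and test another locus, because extra PCR strips won't rescue it.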